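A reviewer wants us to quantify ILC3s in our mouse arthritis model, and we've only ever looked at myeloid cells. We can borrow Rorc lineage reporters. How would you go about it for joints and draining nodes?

I'd use flow cytometry with intracellular RORγt staining on your usual mice, keeping the reporters as confirmation. Check which line is on offer: Rorc-Cre fate mapping labels essentially all αβ T cells and former ILC3s, whereas a GFP reporter shows current expression. Heterozygous knock-ins are necessary because homozygotes lack lymph nodes, and the background must suit your arthritis model.

Pilot with three naive and three peak-disease mice, plus small intestinal lamina propria as a positive control. Remove the skin from hind paws and ankles, open the joints without breaking bones to limit marrow contamination, and digest in about 1 to 2 mg/ml collagenase IV with 0.1 mg/ml DNase I for 45 to 60 minutes at 37°C. Take popliteal and inguinal nodes and digest for 20 to 30 minutes. Check on spleen that your enzymes spare CD127, CD4 and CD5.

After Fc block and a fixable viability dye, gate single, live CD45+ cells that are lineage-negative, CD127+, CD90+ and RORγt+. Put CD19, B220, CD11b, Gr-1, Ter119 and FcεRI in the dump. Give CD3, TCRβ and TCRγδ a separate channel, because Th17 and γδ T cells are the main impostors in inflamed joints. Then exclude CD5+ cells, ideally in their own channel. Activated αβ T cells can downregulate CD3 and TCRβ together while keeping CD5, and can outnumber ILCs in a fate-mapped gate. The carryover in joints and nodes is uncertain, so measure it in each sample and show the reviewer the CD5 plot. Add CCR6 and NKp46 for subsets. Use a Foxp3-type fixation kit and fluorescence-minus-one controls for RORγt and CD5. This fixation largely destroys reporter fluorescence, so run an unfixed aliquot or prefix briefly in 2% formaldehyde.

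Expect very few joint ILC3s, possibly only tens per mouse. Acquire the whole sample with counting beads and aim for at least 100 events, pooling mice if necessary and treating each pool as one replicate. Report absolute numbers alongside frequencies, because neutrophil influx will distort percentages.

For the main experiment, six to eight replicates per group is a reasonable start. If joint ILC3s remain barely detectable while the gut control works, report that with your detection limit and the node counts, which still answers the reviewer.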